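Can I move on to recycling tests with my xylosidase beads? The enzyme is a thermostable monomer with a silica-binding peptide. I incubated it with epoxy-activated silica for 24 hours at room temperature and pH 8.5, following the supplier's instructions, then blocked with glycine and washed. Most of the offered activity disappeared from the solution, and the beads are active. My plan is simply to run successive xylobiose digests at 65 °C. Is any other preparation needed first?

You can go ahead as planned. Your silica is epoxy-activated, so the long alkaline incubation lets groups on the protein, including its amines, form covalent bonds directly with the beads.

Extra treatment matters when a silica-binding peptide is the only thing holding an enzyme on bare zeolite. That attachment is reversible, and the surface has no amines for glutaraldehyde to use. The proteins must then be tied to one another, which can require about 10% glutaraldehyde if the step is brief and cold. Your coupling already supplies a permanent anchor, and a monomer has no unattached subunits to shed. Adding concentrated crosslinker would risk clumping and activity loss for no clear gain.

The normal workflow is enough.

1. Finish any washes that the supplier recommends for removing adsorbed protein, then equilibrate the beads in reaction buffer.
2. Divide them into equal replicate portions. Prepare a blank from blocked beads that have never received enzyme.
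3. Measure the starting activity on xylobiose at 65 °C. Choose a reaction time over which xylose accumulates linearly, since complete conversion can hide a loss of activity.
4. Recover the beads, rinse them and add fresh substrate. Keep the time, temperature, volume and mixing the same in every cycle, and avoid pipetting away any solids.
5. Calculate retained activity as 100 × the blank-corrected rate in that cycle ÷ the blank-corrected rate in the first cycle.
6. Incubate some bead-free liquid from an early cycle with fresh substrate, as a routine check that no further xylose forms without the beads.

If the rate gradually falls while that liquid stays inactive, look first at the ordinary explanations, which are heat inactivation, fouling and beads lost during handling. The curve will tell you how many digests one batch can usefully perform.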